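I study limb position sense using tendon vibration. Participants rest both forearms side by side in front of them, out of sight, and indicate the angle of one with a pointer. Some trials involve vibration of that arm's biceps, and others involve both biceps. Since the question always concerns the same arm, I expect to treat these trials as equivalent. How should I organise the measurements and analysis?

Treat them as different conditions. When the forearms are aligned, the unjudged arm contributes to the perceived angle, and vibrating it typically makes the extension illusion about 2–3° smaller. Around four fifths remains, so the loss is easy to overlook.

Above all, add a posture in which the unjudged forearm faces about 90° outward at the same elevation. This should nearly abolish its contribution. Run both of your trial types in both postures, shuffled, at least three times each.

Start every trial by having both arms' flexors contract at the test angle for three seconds at 30–50% effort. Read the pointer before vibration and again 30 seconds into it, using 70–80 Hz and about 1 mm. Wait for baseline recovery before continuing.

The illusion is the fall in indicated elevation. Compute single-arm minus double-arm illusions for each person and posture, and test the posture-by-vibration interaction with repeated measures. The expected size is not widely established, so use pilot variability in those paired differences to plan for a 2° effect.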